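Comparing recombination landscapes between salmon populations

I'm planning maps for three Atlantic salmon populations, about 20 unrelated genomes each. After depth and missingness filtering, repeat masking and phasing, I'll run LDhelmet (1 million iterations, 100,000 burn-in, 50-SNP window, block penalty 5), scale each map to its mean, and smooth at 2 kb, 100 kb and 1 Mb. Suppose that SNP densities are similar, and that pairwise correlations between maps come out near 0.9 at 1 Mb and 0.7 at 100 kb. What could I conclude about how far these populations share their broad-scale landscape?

Let's start with crossovers in the ancestors of these fish. They reach our sample as broken associations between SNPs, so we retain an average over both sexes and many generations. Sex differences, which are large in salmon, get left behind, as do very recent changes.

Next, LDhelmet estimates recombination multiplied by effective population size. Scaling to the mean removes the genome-wide size factor, but local effects of linked selection remain and could be shared. Could they produce our correlation? They would have to rival the severalfold or greater variation in recombination along chromosomes. That is unlikely across most of the genome, and linked selection generally deepens troughs where recombination is already low. Shared ancestry also gives us some of the same historical crossovers, so the maps aren't wholly independent. That matters most if the populations separated very recently, and it limits what we can say about change since the split.

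Then we filter, mask and phase. We lose repeats and some nearly identical duplicated regions, while surviving collapsed duplicates could create the same false peaks in every map. Depth filtering should remove many of these, and we can check that the correlation holds without the residually tetrasomic regions. Phasing errors and sampling noise mostly weaken agreement.

Finally, we smooth. A megabase pools many SNP intervals and hotspots, averaging away both noise and differences in hotspot position. We therefore expect better agreement at 1 Mb than at 100 kb, even with identical underlying maps.

We can conclude that these populations largely share their historical, sex-averaged broad-scale landscape, with roughly 80% of variance in common between maps at 1 Mb. Agreement at 100 kb is substantial, but we can't attribute the whole shortfall to divergence without a noise benchmark, such as split-sample maps. Neither figure tells us whether individual hotspots are shared.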